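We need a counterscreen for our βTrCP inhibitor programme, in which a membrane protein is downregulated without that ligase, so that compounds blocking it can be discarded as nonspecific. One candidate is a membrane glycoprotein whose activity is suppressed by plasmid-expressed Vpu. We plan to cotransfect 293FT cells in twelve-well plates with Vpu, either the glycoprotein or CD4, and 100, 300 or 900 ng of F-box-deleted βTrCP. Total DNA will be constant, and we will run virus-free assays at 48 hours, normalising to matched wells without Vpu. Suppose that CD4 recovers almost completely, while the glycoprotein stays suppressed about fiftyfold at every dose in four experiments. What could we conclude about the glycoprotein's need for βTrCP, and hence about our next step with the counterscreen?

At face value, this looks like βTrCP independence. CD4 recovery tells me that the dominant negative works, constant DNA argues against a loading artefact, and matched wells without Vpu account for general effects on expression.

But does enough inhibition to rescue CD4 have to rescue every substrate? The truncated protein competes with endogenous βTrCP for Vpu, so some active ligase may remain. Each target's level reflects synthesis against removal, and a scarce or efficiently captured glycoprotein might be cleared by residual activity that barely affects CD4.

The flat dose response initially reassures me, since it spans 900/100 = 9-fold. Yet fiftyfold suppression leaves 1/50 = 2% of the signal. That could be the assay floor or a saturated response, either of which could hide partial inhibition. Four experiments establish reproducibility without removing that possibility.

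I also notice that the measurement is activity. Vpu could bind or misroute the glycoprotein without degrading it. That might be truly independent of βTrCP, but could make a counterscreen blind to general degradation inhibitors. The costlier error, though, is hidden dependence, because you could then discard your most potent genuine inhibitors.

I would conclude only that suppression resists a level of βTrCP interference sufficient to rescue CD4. Does that let me choose between the explanations? A glycoprotein that needs no βTrCP would stay suppressed at every dose, but so would one that needs only the ligase left active. CD4 could recover in either case. The result is therefore inconclusive, and more plasmid or more repeats would leave the same ambiguity. To separate the two, I need to take the endogenous protein away.

My next step would be to knock out βTrCP1 and βTrCP2 together, since one might cover for the other, and repeat the virus-free assay with matched Vpu-free wells in each line. I would take two precautions. First, I would verify the loss by sequencing every allele and confirming CD4 rescue. Second, I would restore each paralogue separately, so that a peculiarity of the clone cannot pass for dependence.

If suppression weakens in the knockout and returns with either paralogue, the glycoprotein uses βTrCP and is unsuitable as your counterscreen. If it persists undiminished, you have grounds to adopt it. I cannot predict which will happen, but I am confident that no compound should be discarded on this assay beforehand.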